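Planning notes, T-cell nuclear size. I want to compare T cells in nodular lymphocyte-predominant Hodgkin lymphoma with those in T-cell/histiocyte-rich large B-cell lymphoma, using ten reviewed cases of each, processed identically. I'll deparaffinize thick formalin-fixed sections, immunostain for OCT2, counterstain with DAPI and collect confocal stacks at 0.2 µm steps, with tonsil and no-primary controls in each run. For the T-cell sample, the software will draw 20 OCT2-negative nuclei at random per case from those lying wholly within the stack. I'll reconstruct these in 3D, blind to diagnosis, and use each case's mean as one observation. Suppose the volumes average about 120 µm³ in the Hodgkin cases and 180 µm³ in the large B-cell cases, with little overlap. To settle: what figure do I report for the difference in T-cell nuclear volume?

The obvious figure is 60 µm³, making T-cell nuclei 50% larger in the large B-cell cases. That requires the sampled nuclei to be T cells, or at least to include similarly few other cells in both diseases.

However, OCT2 negativity only excludes B cells. The software will also draw histiocytes, endothelial cells and stromal cells, since nothing in my rule selects lymphocytes. Histiocytes have substantially larger nuclei and are a defining component of the large B-cell disease, so the error should favour exactly the group that measured larger.

Could it be big enough? As a rough illustration, take T-cell nuclei of 110 µm³ in both diseases and histiocyte nuclei of 300 µm³. One histiocyte among 20 nuclei gives a mean near 120, and seven give nearly 180. A plausible difference in cell mixture could thus produce most or all of the gap, and do so consistently between cases. Blinding, identical processing and the staining controls would not prevent it.

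I need to add CD3 and draw only nuclei enclosed by CD3-positive cytoplasm or membrane, ideally with CD68 or CD163 to exclude histiocytes, then compare case means again.

As planned, I have no figure to report for T cells. The 60 µm³ difference describes OCT2-negative nuclei as a whole, and whether the T cells themselves differ must wait for the CD3-selected measurements.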